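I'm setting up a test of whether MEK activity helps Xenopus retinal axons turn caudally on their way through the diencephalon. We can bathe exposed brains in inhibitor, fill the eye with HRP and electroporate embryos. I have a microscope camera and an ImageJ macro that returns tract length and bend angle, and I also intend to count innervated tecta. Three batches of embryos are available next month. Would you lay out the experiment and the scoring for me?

Build the scoring around whether the tract thins after the bend. When cues fail, a large share of axons may stop there while the others reach the tectum without straying. Your macro and tectal counts would describe only the successful axons.

1. Add inhibitor or vehicle to siblings at stage 33/34 and fill at stage 40. Earlier fills taper naturally because axons are still arriving. Aim for twenty to thirty good fills per group across your batches.
2. Use pilot controls to settle the landmarks for the bend, what counts as a tract edge and how far beyond the bend you will look.
3. On blinded side views, take W1 across the tract at the bend, at right angles to its course. Take W2 at the widest place beyond it.
4. Compute W2/W1 for all good fills, however healthy the tectal projection looks. Enter zero when axons reach the bend but none pass. List tracts that fall short of it separately.
5. Compare ratios with sibling controls as your primary test. Expect about 1 normally, and perhaps half that with a substantial stall. Log angle, straying and loose bundling too, since a whole tract could turn wrongly without thinning.
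6. If the ratio falls, examine each width. Splaying at the bend can mimic a stall, and splaying afterward can conceal one. Look for tips gathered at the bend. If they are strewn along the route, fill later to test for slow growth.
7. Locate the drug's action by electroporating dominant-negative MEK into the brain, sparing the eye, and measuring again. Similar thinning implicates the surrounding tissue. Assay sema3a and slit1 there, as their transcripts can decline within hours.

The ratio is not a count of stalled axons, and it needs dense labeling. Its advantage over angle has not been tested directly, so report both for the same brains.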